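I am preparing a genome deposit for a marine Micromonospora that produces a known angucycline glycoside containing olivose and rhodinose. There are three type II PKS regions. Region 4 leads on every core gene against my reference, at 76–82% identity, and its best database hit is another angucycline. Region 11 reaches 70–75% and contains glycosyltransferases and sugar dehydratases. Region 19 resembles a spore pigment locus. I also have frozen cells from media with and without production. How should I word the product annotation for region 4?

Leave the product name off region 4 for now. Conserved core genes record descent better than final structure, and even a lead on all of them, plus a related compound's database hit, can point to the wrong locus.

Take characterized olivose and rhodinose enzymes, such as those of the urdamycin pathway, and search the whole assembly with tblastn. Judge completeness and shared location. If only region 11 has the full set, along with a ketosynthase, chain length factor and acyl carrier protein, annotate it as the putative source of both aglycone and sugars. There would be no reason to reserve the aglycone for region 4. If the search does not separate the regions, write "origin unresolved."

Use your frozen cells to see which of the three regions is expressed during production. This reasoning rests on limited evidence, and experience elsewhere varies, so retain "putative" until a ketosynthase knockout removes the compound and complementation restores it. Expression in another host, with and without an activator, can then test whether that region suffices.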